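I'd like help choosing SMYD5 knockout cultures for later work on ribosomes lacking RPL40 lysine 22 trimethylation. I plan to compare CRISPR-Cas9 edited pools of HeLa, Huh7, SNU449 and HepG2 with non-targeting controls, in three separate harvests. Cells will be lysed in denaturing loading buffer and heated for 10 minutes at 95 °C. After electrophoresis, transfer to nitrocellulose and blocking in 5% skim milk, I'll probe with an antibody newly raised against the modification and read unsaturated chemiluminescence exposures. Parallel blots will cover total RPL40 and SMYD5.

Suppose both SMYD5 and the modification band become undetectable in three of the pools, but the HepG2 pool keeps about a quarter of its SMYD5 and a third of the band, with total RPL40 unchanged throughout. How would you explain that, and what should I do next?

Your HepG2 pool loses the enzyme and the mark in similar proportions, as a mixture of edited and unedited cells would. Before settling on that, I would consider whether the new antibody also binds unmethylated RPL40 or another methylated protein. That binding would have to supply a third of the control signal, yet the band disappears in three pools that retain all their RPL40. This largely excludes recognition of the unmethylated protein and would require a HepG2-specific contaminant of the same size, which is unlikely when residual SMYD5 already explains the result.

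The handling offers no better explanation. Trimethyllysine survives heating in loading buffer, and any masking by milk would affect all the lines. RPL40 is only about 6 kDa and can pass through nitrocellulose, but your steady total RPL40 signal argues against selective loss. The gap between a quarter and a third is within ordinary blotting error, so it gives no reason to invoke a second methyltransferase.

The likeliest explanation is incomplete knockout in HepG2, with unedited or in-frame alleles still producing active SMYD5. Sequence the target site, then repeat the editing with stronger selection or another guide, or isolate several clones, and confirm that both bands disappear. Meanwhile, use the HeLa, Huh7 and SNU449 pools, freezing early stocks and rechecking them with passage in case residual unedited cells take over. Before the ribosome work, confirm loss of lysine 22 trimethylation in purified ribosomes by targeted mass spectrometry.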